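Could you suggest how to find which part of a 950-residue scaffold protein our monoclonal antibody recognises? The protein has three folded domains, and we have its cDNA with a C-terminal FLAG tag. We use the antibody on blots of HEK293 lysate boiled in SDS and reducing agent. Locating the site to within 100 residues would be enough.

The natural method is to shorten the protein until the signal goes, which means cutting through folds. That can mislead when mapping function, probably because a leftover piece misfolds or obstructs the rest. Partial deletions can then be inactive although a complete one works.

For that to happen, however, the readout must depend on the protein's shape or behaviour. Your antibody binds a chain that has already been unfolded, so it only needs its stretch of sequence to be present.

Make an ordinary N-terminal series in steps of about 100 residues, without regard to domain boundaries. Blot as usual, using FLAG to show that each product is there. The site lies in, or overlaps, the interval between the start of the last construct recognised and that of the first one missed.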